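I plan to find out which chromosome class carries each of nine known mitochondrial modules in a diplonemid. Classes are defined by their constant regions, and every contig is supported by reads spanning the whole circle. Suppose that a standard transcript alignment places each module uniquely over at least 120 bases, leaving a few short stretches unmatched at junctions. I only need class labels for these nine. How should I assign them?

Shared repeats might have joined a module to the wrong constant region during assembly, but your whole-circle reads dispose of that concern.

The unmatched stretches suggest a different issue, since a search based on similarity drops whatever has been changed too much. Diplonemid module ends often carry dense A-to-I and C-to-U editing, which shortens alignments and leaves remnants that resemble extra mini-modules. That may well happen here.

It misleads you, though, only if your answer depends on where modules end or how many there are. You are asking which circles carry nine modules that are already uniquely placed. Lengthening any of them would leave it on the same circle.

Use the standard alignment as it stands. Take the contig for each hit, compare its constant region with your class references, and report the nine labels.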